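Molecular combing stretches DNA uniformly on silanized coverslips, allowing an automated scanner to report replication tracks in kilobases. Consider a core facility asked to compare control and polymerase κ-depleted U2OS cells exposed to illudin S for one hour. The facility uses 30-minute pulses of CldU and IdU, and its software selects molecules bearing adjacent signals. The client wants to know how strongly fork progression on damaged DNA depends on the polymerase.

The customary design adds IdU immediately after treatment to keep the signals close, but this can understate the defect. Illudin S requires activation, and its impact grows for hours after removal.

Timing must take priority over adjacency. Pulse with CldU before exposure, wash out the drug, and allow about three hours in drug-free, label-free medium before the IdU pulse. Set the software to measure each color independently, and report the IdU median divided by the CldU median. Because support for this exact interval is limited, compare waits of zero, one and three hours in the cells concerned.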